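Dear colleague,

A kinetic assay is meant to tell us how efficiently an enzyme works. With KPC-2, which destroys antibiotics, the customary phosphate buffer competes with the substrate, probably by sitting in its binding pocket. The curves fit beautifully, yet the efficiency reads low.

A leakage assay is meant to tell us whether particles damage membranes. Citrate-coated gold particles release dye from lipid vesicles in saline but hardly at all in low salt, possibly because salt stiffens the membrane. Salt alone releases nothing, so the particles take all the blame.

In each, something abundant and seemingly idle helps set the result. Now consider your project.

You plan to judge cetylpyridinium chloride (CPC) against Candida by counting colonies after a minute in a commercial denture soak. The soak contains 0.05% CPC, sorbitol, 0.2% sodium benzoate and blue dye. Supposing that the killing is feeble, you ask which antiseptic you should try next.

Your counterpart to the phosphate and saline is benzoate, at about 14 mM against 1.5 mM CPC. My two examples err in opposite directions, so they can't tell us which way yours would go. We happen to know, though, that benzoate weakens CPC against SARS-CoV-2, probably by drawing it into micelles. For yeast this is only a suspicion, but you could be discarding a good antiseptic.

So try pure CPC next, because a finished product can greatly understate its active. Compare the soak with 0.05% CPC alone, CPC plus 0.2% benzoate, and a CPC-free vehicle, matching pH, organic load and contact time. If benzoate is responsible, adding it back should raise survival towards that in the soak. Move to another compound only if CPC disappoints by itself.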